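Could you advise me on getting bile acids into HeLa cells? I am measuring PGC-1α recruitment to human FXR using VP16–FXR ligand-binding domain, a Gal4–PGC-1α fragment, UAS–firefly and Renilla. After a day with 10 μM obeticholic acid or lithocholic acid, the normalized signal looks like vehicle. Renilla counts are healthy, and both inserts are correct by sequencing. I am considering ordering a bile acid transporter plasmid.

Your firefly signal arises when ligand-bound FXR joins the Gal4-tethered coactivator, an interaction coupled to FXR's pairing with RXR. Your mix supplies no RXR, and in HeLa cells that can flatten the PGC-1α response even to obeticholic acid. Test this before buying a transporter, which these unconjugated bile acids should not require.

In 96-well format, use 50 ng reporter, 5 ng of each hybrid and 1 ng Renilla per well. Compare no RXRα with a short titration centered on 5 ng, using a construct free of Gal4 and VP16 and filling with empty vector. Run Gal4–SRC1 alongside, remembering that lithocholic acid can look falsely inactive there too without RXR.

Dose after 24 hours and read the following day. Divide ligand firefly/Renilla by the matching mix's vehicle ratio, and examine those baselines. Carry forward the least RXR that works consistently, then verify that induction disappears with empty VP16 plus RXR.

This advice rests on limited constructs, so let your comparison decide. Report any recovered signal as recruitment in RXR's presence.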